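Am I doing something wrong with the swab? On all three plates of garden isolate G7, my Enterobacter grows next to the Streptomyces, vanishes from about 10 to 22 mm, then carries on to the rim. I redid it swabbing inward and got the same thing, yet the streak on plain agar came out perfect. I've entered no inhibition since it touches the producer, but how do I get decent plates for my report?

Your swabbing is fine, and those plates belong in your report. A repeatable gap in both swabbing directions, with a good control, points to real inhibition even though growth touches the producer. This pattern is called a paradoxical zone, or Eagle effect. Change the entry to "no growth from 10 to 22 mm (12 mm inhibited), with growth beside the producer" and photograph the plates with the control and a ruler.

The cause is uncertain. Near G7, a concentrated inhibitor might induce resistance or precipitate, or it may work only within a certain concentration range. G7 could also counteract it nearby, by changing the pH or releasing something protective.

- Note whether the inner growth is confluent or isolated colonies, which may be resistant variants. Restreak it to confirm it is Enterobacter rather than spreading G7.
- Compare the agar's pH in both regions, and repeat on buffered agar if it differs.
- Move agar plugs from each distance onto a fresh lawn to locate the activity.

If the cause stays unclear, say so. The pattern alone establishes neither mechanism nor potency.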